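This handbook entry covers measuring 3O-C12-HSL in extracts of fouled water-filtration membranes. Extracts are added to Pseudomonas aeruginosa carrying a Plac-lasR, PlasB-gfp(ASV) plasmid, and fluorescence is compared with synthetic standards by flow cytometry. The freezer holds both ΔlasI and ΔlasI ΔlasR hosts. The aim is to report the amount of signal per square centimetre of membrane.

1. Choose the ΔlasI host. The double deletion looks tidier, but the plasmid may contribute no measurable LasR activity, making every extract appear empty. Use it only after showing that six hours with 1 µM standard raises its fluorescence above solvent, with ΔlasI run alongside.

2. Start from uninduced exponential cultures. Tagged GFP can have a half-life of roughly six hours, so previously exposed cells carry old fluorescence forward.

3. Follow weak and strong standards for at least six hours before fixing a reading time, because dilute samples respond later.

4. Calibrate logarithmically from about 1 nM to 10 µM or higher, including a solvent blank. Establish the plateau, then add standards near the midpoint. Sensitivity varies too much to treat 1 µM as the maximum.

5. Dilute extracts onto the rising part of the curve. Record intensity, fraction ON and growth, since slower division can make cells brighter. Convert intensity to concentration, multiply by dilution and extract volume, and divide by membrane area.

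6. Repeat these checks for each new host or plasmid, because laboratories do not all see the same behaviour.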